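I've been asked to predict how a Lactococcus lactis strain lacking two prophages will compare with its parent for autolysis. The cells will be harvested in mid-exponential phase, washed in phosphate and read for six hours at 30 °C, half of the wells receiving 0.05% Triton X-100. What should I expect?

I notice that no sample faces a moderate challenge. Properties that count only under stress go unseen when it's missing. Dilute gel looks best for carrying vessel cells to brain organoids until the droplets have to survive shaking.

So I expect weak lysis in both strains in plain buffer. I also expect similar curves in Triton, which can mask strain differences, possibly by disrupting the membrane. I could report "no effect" and be wrong.

I'll run both buffers at 37 °C as well as 30 °C, splitting three independent cultures per strain across all four conditions. Detergent-free 37 °C will be a main comparison, since a gap is likeliest there. The precedent is only one strain family, in which cured cells lyse faster, so I'll allow for either direction.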